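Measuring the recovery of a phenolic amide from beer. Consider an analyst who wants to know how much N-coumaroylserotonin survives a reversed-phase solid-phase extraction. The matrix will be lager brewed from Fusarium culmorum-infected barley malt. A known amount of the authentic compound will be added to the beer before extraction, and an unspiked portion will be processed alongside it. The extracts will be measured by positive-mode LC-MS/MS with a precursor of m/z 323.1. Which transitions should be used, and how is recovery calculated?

Take the transitions directly from the authentic standard, using 323.1 → 147.04 for quantification. The molecule being measured comes from the analyst's own vial, so its identity is known.

More care is needed when a native feature has been named from its formula and a similar spectrum. In small-scale lager from heavily inoculated barley, the elevated C19H18N2O3 feature resembles N-coumaroylserotonin but elutes separately and gives m/z 131.05 instead of 147.04. An assay intended for that feature could miss it if built on the standard. A recovery experiment follows the added compound, however, and the standard is exactly the right model for that.

The procedure is the usual one.

1. Infuse the standard, optimize the collision energy for the quantifier, and choose a second fragment as qualifier. Inject it on the analytical gradient to set the retention window.
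2. Degas the beer and divide it into equal portions, with replicates for each treatment.
3. Add a known amount of standard to the first set before extraction, keeping the final concentration within the linear range.
4. Extract all portions identically. Leave the second set unspiked, to measure any background in the selected transition and window.
5. Add the same amount of standard to a third set after extraction. These portions represent complete recovery in the same matrix, so ion suppression is not mistaken for extraction loss.
6. Bring all extracts to the same final volume, inject them, and integrate the peak at the standard's retention time.

Calculate the result from the mean peak areas:

Recovery (%) = 100 × (A − U) / (B − U)

Here A is the area for beer spiked before extraction, B is the area for extract spiked afterward, and U is the area for the unspiked portion. Report this value, with the spread among replicates, as the extraction recovery of N-coumaroylserotonin.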